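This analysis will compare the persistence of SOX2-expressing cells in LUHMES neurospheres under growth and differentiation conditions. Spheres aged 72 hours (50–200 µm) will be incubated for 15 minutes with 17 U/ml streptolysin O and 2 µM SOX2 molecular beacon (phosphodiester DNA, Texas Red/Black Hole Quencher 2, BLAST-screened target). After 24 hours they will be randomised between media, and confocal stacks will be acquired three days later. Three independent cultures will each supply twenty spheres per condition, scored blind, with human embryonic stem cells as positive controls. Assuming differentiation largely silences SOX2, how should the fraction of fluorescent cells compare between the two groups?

Let's follow the beacon along the timeline. We load it while all the spheres are still growing and expressing SOX2, so it opens in both future groups alike. We then wait one day before randomising and three more before imaging. For fluorescence to report expression at that point, the beacon must survive four days and close again when its target disappears.

Here we run into the chemistry. Unmodified phosphodiester DNA is attacked by cellular nucleases over roughly minutes to hours, and cleavage permanently separates Texas Red from its quencher. We would need most of the probe to remain intact for 96 hours, which is very unlikely. Whatever dye remains in the cytoplasm or vesicles will glow regardless of SOX2. BLAST screening cannot prevent that, and our stem cell controls would look positive whether the signal came from binding or breakdown.

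Next we ask what could make the groups differ anyway. Cells in growth medium keep dividing and diluting their dye, whereas differentiating LUHMES cells leave the cycle. Roughly one to three extra divisions would dim the growing cells two- to eightfold, enough to push some below our threshold. That bias runs opposite to the biological difference we want.

So we should expect broadly similar fluorescent fractions, possibly even a higher one after differentiation, despite SOX2 being silenced. If the fragments are cleared efficiently, both groups will simply be dim. Either way, we would be measuring loading and dye retention, and could wrongly conclude that SOX2-expressing cells persist. To answer the question, we should fix spheres at the endpoint and use SOX2 immunostaining or RNA FISH. If we need live imaging, we should deliver a nuclease-resistant beacon shortly beforehand, alongside a scrambled beacon and SOX2-negative cells.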